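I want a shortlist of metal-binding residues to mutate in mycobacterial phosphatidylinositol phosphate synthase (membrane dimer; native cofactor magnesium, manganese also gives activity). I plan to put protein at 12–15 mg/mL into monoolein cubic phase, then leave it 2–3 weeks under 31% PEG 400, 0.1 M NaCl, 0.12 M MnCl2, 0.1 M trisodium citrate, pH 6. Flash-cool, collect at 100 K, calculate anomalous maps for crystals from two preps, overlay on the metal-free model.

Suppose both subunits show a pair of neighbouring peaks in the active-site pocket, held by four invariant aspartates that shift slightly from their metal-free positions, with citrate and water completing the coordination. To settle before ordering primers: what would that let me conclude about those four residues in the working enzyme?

Anomalous peaks would locate manganese, so the question is how well that carries over to magnesium during turnover. Manganese is slightly larger and more tolerant of irregular coordination, and citrate could hold it in a position the natural ion never uses. To spoil your shortlist, though, this would have to recruit a different set of side chains, since moving a metal by a fraction of an ångström would leave you ordering the same primers.

That much displacement is unlikely here. Both ions favour octahedral oxygen coordination, and manganese supports activity, so it can occupy the productive sites. A neighbouring pair held by four invariant aspartates in the active-site pocket is also what the conserved motif of the CDP-alcohol phosphotransferase family would predict. Citrate probably stands in for substrate phosphate oxygens, and may alter the metal spacing or which carboxylate oxygen binds. The small shifts from the metal-free model fit a largely preformed site.

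The high manganese concentration could also fill weak, irrelevant sites. Even after chelation by citrate, roughly tens of millimolar will remain available. However, adventitious binding would be expected mainly at scattered surface groups and crystal contacts, and is a poor explanation for the same conserved pair in both subunits. It does mean that the maps cannot tell you whether both sites stay filled at physiological magnesium levels.

You could reasonably conclude that these four aspartates form the two-metal site and very probably coordinate magnesium in the working enzyme. The exact geometry with substrates bound, and whether one aspartate also acts as the catalytic base, would remain open. Order primers for all four, making single Asp-to-Asn and Asp-to-Ala changes, and assay with magnesium after checking that the mutants fold and dimerise. Expect large losses of activity.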